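Does leaving something untreated keep it native? Respiratory syncytial virus, used as an assay antigen, says otherwise. One of its surface proteins snaps irreversibly into a second shape all by itself, and a few days' refrigeration can leave almost none of the first. Whatever can change unaided will use the time you give it.

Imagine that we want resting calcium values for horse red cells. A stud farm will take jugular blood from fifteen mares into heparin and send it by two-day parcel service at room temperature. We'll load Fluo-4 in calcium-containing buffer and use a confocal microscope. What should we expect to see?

Again we have minimal treatment and a long pause. The original form is now a well-fuelled cell, and the later one is a depleted cell. Human red cells handled this way can read high, probably because falling ATP undermines calcium removal. Even that varies between laboratories, so in horses it's only a suspicion, but we could mistake an inflated baseline for a species trait.

You can chemically fix an antigen, whereas our cells must stay alive. Start with citrate-phosphate-dextrose-adenine, CPDA, at 4°C, which can hold the human signal for about three days. Then test it in a few local horses. Split their blood between that and warm heparin, and read it fresh and at 24, 48 and 72 hours. If the suspicion is right, warm heparin should climb while chilled CPDA stays near its fresh value.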